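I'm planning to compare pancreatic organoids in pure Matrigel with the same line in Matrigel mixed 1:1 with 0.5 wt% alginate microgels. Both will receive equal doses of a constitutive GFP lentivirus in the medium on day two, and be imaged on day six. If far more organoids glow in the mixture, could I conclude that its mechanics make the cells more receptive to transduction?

You would be equating the dose applied with the dose received, across two different materials. Sharing an ingredient doesn't make two gels equally passable, and a difference in arrival can look just like a difference in how cells respond.

You may be assuming that the Matrigel between the microgels blocks vector as usual, and that alginate could only hinder it further. If so, you risk crediting cell biology with a delivery effect.

For breast cancer organoids, that assumption fails. Almost none are labeled through set Matrigel, but nearly 90% are through your mixture, while those transduced in suspension end up equally labeled in both. This points to better access, though the physical explanation remains open. I suspect the same for your line, so your comparison alone wouldn't support the claim.

Transduce one batch in suspension and split it between the matrices, with vector-free wells for background. Also release organoids grown in each matrix and transduce them immediately at equal doses. If both comparisons come out level while labeling through the set gels differs, favor access as the explanation.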